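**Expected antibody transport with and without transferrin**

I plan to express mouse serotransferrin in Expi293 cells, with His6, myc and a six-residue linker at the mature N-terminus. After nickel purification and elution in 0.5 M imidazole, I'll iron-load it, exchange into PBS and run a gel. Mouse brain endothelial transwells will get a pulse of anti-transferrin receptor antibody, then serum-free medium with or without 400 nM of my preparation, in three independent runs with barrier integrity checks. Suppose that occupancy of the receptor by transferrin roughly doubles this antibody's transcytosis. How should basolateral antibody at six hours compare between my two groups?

The comparison depends on whether my preparation occupies the receptor as native transferrin would. The tags could in principle interfere, but the receptor contacts the folded surfaces of the two lobes, and a short, flexible extension at the mature N-terminus leaves those surfaces available. Expi293 cells provide the machinery for secretion and disulfide formation, and loading iron after purification, followed by buffer exchange, gives the high-affinity form without the imidazole.

There is also a wide margin in concentration. Iron-loaded transferrin binds its receptor with a dissociation constant of roughly 1–10 nM, so 400 nM should give more than 95% occupancy. Even a tenfold loss of affinity from the tags would leave about 80% or more occupied. The control receptors, in serum-free medium with no transferrin supplement, will be largely empty, and both groups receive the same antibody pulse.

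With intact barriers, I therefore expect roughly twice as much basolateral antibody at six hours with my transferrin as without it.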